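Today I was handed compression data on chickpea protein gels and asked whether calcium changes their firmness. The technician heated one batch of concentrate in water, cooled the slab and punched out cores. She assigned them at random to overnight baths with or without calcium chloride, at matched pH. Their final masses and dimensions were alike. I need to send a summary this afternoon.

Could calcium have changed how much air these gels held? That happens when it weakly gels a raw suspension, so that bubbles resist spinning and then merge during heating. Here it arrived only after the slab had set, and any existing holes were shared out at random. I can therefore compare hardness directly. I will plot both groups, calculate the difference in mean peak force with its confidence interval, and report that as the effect of the calcium soak, noting that all the cores came from one batch.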